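Molecules that migrate together are easily counted as one, usually the one being sought. Consider assays of a reverse transcriptase jumping from its starting template to a second template. It also jumps to other copies of the first, making products of the expected length. Gels therefore overstate the intended jump until sequencing establishes what the bands contain.

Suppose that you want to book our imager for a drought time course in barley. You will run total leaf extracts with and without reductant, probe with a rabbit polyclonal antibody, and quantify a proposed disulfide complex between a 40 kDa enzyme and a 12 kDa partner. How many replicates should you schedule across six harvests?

Your measurement assigns everything at one size to one species. If something else contributes, replication only makes the overestimate more precise. Here the intended product is a 52 kDa complex, and its neighbour is the abundant Rubisco large subunit (RbcL). Changes in Rubisco during drought could masquerade as redox regulation.

In Arabidopsis, omitting reductant can increase nonspecific signal at RbcL. The evidence is slim and the cause unknown, but in barley too, suspect RbcL first if this band appears only unreduced.

Book one pilot session before choosing replicate numbers. Sequencing the band would find RbcL either way, so test the antibody signal instead. Overlay it on a total-protein stain, and run unreduced knockout extract. Without a knockout, compare preimmune serum, an unrelated antibody and secondary alone, or deplete Rubisco. Schedule the series only once the signal proves to depend on your target.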